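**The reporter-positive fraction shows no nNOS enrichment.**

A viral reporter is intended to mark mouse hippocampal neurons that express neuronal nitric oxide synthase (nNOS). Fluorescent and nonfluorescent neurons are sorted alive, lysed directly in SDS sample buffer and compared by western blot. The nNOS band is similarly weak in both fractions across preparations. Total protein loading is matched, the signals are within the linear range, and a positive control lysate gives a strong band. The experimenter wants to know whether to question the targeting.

Treat this as a real lack of enrichment and investigate the labeling. Falsely low nNOS signal is a concern when sections are immunostained after 4% paraformaldehyde, where brief 1% fixation can uncover it. These cells were lysed without ever meeting fixative, so that explanation cannot apply.

Proceed with the normal checks. Reanalyze a sorted aliquot for purity, set the gates against uninjected tissue, and confirm the genotypes. Then inject animals lacking each required recombinase. If they show reporter expression, lower the viral dose or replace the stock, and repeat the blot.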